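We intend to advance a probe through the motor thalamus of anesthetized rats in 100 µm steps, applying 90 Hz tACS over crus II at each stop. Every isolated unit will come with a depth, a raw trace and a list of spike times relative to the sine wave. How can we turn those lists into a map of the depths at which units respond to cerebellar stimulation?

Build the map from two scores per unit, PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|, where θ runs over its N spike phases.

To see why, consider how the spikes fall. Near 90 Hz, most responsive cells in this preparation fire around two opposite phases. Idealize this as a fraction p at φ and the remainder at φ + π. Since exp(iπ) = −1, the mean vector is (2p − 1)exp(iφ), giving PLV1 = |2p − 1|. An even split yields zero despite perfect timing, so an ordinary map would show false gaps.

After doubling, the phases are 2φ and 2φ + 2π, which coincide. Hence PLV2 = 1 for any split. Timing jitter lowers PLV2 faster than PLV1 for a single peak, which is why you keep both.

Plot each histogram, and take a larger score above 4.2/√N as a practical sign of responsiveness. Where PLV2 passes and leads, examine waveforms and residual artifact across phases, then correct and rescore any contaminated recording. Plot the responsive fraction against depth, marking the clean PLV2-led units as bimodal.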